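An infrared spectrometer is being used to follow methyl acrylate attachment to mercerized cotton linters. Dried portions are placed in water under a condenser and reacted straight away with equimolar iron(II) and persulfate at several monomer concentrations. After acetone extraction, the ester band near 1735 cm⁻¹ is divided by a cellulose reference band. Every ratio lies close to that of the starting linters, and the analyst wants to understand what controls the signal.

Weak bands are conventionally blamed on oxygen or iron consuming radicals, which assumes that the grafting sites are reachable.

The added ester signal reflects accessible sites multiplied by the fraction initiated and by average chain length. Drying probably closes pores, pushing the first factor toward zero, so protecting radicals accomplishes little.

It follows that access must be restored first. Stir 0.5 g in 100 mL of room-temperature water for 24 hours and graft in that water, retaining air, condenser and equimolar iron. Since the mechanism is unproven, compare band growth in replicate soaked and unsoaked portions.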